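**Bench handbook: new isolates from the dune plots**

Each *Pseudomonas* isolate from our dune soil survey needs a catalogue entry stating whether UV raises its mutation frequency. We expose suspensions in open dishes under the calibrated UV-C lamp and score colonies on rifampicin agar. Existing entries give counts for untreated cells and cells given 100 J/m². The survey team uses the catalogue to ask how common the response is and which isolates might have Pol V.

Only mutants that survive can be counted. At 100 J/m², a sensitive isolate may lose almost all its cells, regrow overnight and appear unresponsive, although a few J/m² would raise its mutant frequency severalfold or far more. Always test low doses before entering a negative.

1. **Include sensitive isolates.** They can carry several Pol V operons and be strongly mutable.
2. **Split independent mid-exponential cultures among 0, 2, 5, 10, 20 and 100 J/m².** This is the essential step, because repeating one excessive dose only repeats its bias.
3. **Fix the medium, density and depth.** Shielding alters the dose that cells receive.
4. **Expose controls with and without Pol V at every dose.** Modest induction is possible without the enzyme. A responding control does not show that a dose suits your isolate.
5. **Count survivors from each dish immediately.** Regrowth erases the evidence of killing, and survival on agar can differ from survival in liquid.
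6. **Recover overnight in the dark, then plate with and without rifampicin.** Darkness prevents light-driven repair. Dividing resistant by viable cells gives a frequency that allows for differences in final density.
7. **Divide the median treated frequency by the median untreated frequency at each dose.** Use a rank-based test corrected for multiple comparisons, because occasional jackpot cultures distort means.
8. **Adjust the range.** Add lower doses if the lowest responds most or kills heavily. If nothing dies, check the lamp and shielding before going higher. Our range rests on limited evidence, so let your counts guide you.
9. **Enter dose, survival and induction together.** "Not detected" requires low doses with good survival. Relabel old negatives "inconclusive; lower doses not tested", and keep clear positives.
10. **Leave the responsible polymerase unassigned.** Naming it takes genetic evidence, preferably deletion and complementation.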